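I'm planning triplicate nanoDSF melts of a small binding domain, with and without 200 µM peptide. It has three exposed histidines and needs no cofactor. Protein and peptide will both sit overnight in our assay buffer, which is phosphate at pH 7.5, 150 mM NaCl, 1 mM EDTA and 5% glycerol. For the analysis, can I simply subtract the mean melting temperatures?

People often fret about pH drifting during heating, but phosphate changes little with temperature.

Subtraction does rely on the reference being truly unoccupied, since a hidden binder can prop up a fold. Histidines like yours can scavenge zinc during purification, possibly raising Tm even in a protein that needs no metal. That is why people compare samples before and after Chelex treatment.

For that to matter, though, the metal must remain available to the protein. Your buffer has 1 mM EDTA, which far exceeds trace contamination and outcompetes casual surface sites, and both protein and peptide will have equilibrated in it.

So yes, subtract the protein-only mean from the mean with peptide. Combine their standard errors in quadrature, and report the buffer composition as usual.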